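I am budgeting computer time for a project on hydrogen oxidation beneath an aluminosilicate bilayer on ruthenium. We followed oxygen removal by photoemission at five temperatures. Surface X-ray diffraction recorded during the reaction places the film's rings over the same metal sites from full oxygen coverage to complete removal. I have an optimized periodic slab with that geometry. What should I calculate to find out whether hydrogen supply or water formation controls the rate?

A barrier computed under a film depends on how the film lines up with the metal. When a weakly bound sheet's alignment during reaction is unknown, one has to carry both a freely sliding and a laterally pinned version through the kinetics. Your diffraction establishes the alignment throughout the reaction, so one conventional set of calculations at the measured geometry is enough.

1. Build every intermediate from your existing slab. Keep the film at its measured lateral position and let its height adjust over the adsorbates. Relax the adsorbates and upper ruthenium layers too.
2. Match the coverage to the step. Use little oxygen for hydrogen dissociation and an intermediate amount for making hydroxyl and water.
3. Connect the states with nudged elastic band calculations. Repeat the surface steps on bare ruthenium to see what the cover changes.
4. Follow hydrogen inward and water outward through both layers. Take the top of the whole path as the transition state for hydrogen adsorption and desorption. Give this part particular care, because energies on either side of the film cannot tell you how hard it is to cross.
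5. Obtain rate constants from k = (k_BT/h) exp(−ΔG‡/k_BT), with the appropriate site area and pressure factors. Solve the kinetic model at your five temperatures.
6. Multiply the forward and reverse constants for hydrogen entry by the same factor, then do likewise for each other step. The one that changes oxygen removal most has the greatest control, which answers your question.
7. Divide the water formation rate per site by its escape constant to estimate water coverage. A value far below one means little trapping at your pressure.
8. Compare the predicted rates and apparent activation energy with your photemission data, allowing for considerable uncertainty in absolute rates.

Request enough time for one covered series and the bare reference.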